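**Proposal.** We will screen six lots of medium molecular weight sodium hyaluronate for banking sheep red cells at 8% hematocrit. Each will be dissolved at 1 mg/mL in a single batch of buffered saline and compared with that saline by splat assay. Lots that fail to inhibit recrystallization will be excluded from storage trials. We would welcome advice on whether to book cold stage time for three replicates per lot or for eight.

**Review.** Differences in salt content often confound such screens, but a single batch of saline should keep them small. The booking depends more on the fact that the lots will be judged in a simpler mixture than the one they must work in. When an activity depends on an absent component, replication only gives a more precise measurement of the wrong sample.

The bank will contain red cells, and the screen will not. At this concentration hyaluronate gives about the same grains as saline, whereas with sheep cells near 8% hematocrit it can shrink them by over a third. How that varies between lots is unknown. Even with eight replicates, you might exclude all six, including any that would restrain ice in the bank.

Inactivity in a cell-free splat does not establish inactivity with cells, so spend the extra time on additional groups. Each run needs saline, washed cells in saline, every lot alone, and every lot with cells, all cell samples being matched at 8%. That makes fourteen samples, or 42 splats for three independent runs, each annealed for 20 minutes at −8 °C. For each lot, test the polymer-by-cell interaction in a two-way analysis of variance on log mean largest grain size. Reserve time to confirm by sucrose sandwich assay, and exclude a lot as inactive only if it also fails against the cells-only control.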